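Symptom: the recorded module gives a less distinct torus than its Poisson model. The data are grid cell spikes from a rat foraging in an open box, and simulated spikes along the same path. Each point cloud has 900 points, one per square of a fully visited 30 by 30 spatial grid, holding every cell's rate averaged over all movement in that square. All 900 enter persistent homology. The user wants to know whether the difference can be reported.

Confirm that both sets of maps received the same smoothing, normalization and homology settings, then compare the barcodes as usual.

A ranking like this can mislead when the clouds are built from selected time points. In that case, random selection weakens the recorded torus and favors a non-oscillating Poisson model, while selecting the most active moments does the opposite. The remedy there is to use both rules on both datasets, with an oscillating simulation as a control.

These points, however, are spatial averages over all movement, and none is discarded. No rule chooses among the moments, so no such rule can have picked the winner. Extra subsets and a control for selection are unnecessary.

Look for two long H1 bars and one long H2 bar that coexist, and judge them against shuffled data. Rerun the simulation with several seeds to see whether the gap exceeds ordinary variation. If it does, report that the recorded rate maps form a less distinct torus than the model's maps, making clear that the claim concerns time-averaged activity.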